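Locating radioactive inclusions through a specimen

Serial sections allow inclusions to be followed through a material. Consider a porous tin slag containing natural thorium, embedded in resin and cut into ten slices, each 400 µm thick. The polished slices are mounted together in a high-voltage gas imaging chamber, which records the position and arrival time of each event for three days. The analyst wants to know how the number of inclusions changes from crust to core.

A simple tally of hotspots may partly measure porosity. In slices thicker than about 100 µm, surface air pockets can yield weak signals without radioactivity. Their spectra are not reliably distinctive, and they accompany the slice when it is moved.

The useful distinction is temporal. Divide the whole acquisition into about 25 equal intervals and graph the proportion of each spot's events in each. Inclusions hold steady, dust and electronic artifacts usually decline, and pockets build for hours before stabilizing. In a three-day run, that rise may occupy only the first few intervals, so never discard them. Timings come from one instrument and can be checked locally using pitted, nonradioactive resin.

Test constancy with χ² = Σ(n − m)²/m, where n is an interval's raw count and m the mean, on one fewer degree of freedom than intervals. Pool intervals until m exceeds five. Flatness with few events proves little.

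Examine suspect positions for voids by electron microscopy, and map the elements at steady ones. Thinning and remeasuring can resolve doubts, although it removes real inclusions. For each slice, tabulate thickness, steady sources, probable artifacts and unresolved spots.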